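Denaturants are used to make proteins easy to extract and purify. A seemingly shapeless fragment with two binding motifs may still bind its partner afterwards, while its weaker motif engages far less well. Possibly a little structure once held the two in register.

Coated beads offer another convenience, replacing live malaria parasites in tests of antibody-driven engulfment. They demand far more antibody, perhaps because the parasite's crowded surface captures it better. Both shortcuts preserve the recognised participants, change their context, and make an interaction seem weaker than it is.

**Worked case.**

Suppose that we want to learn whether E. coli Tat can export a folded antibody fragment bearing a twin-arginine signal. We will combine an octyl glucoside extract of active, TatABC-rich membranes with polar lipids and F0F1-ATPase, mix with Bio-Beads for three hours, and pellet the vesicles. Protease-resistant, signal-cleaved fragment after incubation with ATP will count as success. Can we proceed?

The proteoliposome stands in for the inner membrane much as the bead does for the parasite. It displays the right proteins without reproducing their environment. In particular, it recovers too little MPIase, a glycolipid thought to receive precursors before TatC inspects them. Transport will be essentially absent, and an exportable fragment could be abandoned. The comparisons do not supply the cure, however. Neither gentler extraction nor a different substrate dose is called for, since octyl glucoside is compatible with activity and the deficit is a missing component.

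The plan needs purified MPIase, despite its active source membranes. Make donor liposomes with MPIase and dioleoylglycerol, each at 25% of phospholipid. Combine proteoliposomes and donors 4:1 to reach about 5%, freeze, thaw and sonicate three times, and extrude through 0.4 µm pores. Include dioleoylglycerol-only donors and a twin-lysine signal mutant as controls. Finally, redefine success to include protected precursor, because these vesicles may import the fragment without cutting its signal.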